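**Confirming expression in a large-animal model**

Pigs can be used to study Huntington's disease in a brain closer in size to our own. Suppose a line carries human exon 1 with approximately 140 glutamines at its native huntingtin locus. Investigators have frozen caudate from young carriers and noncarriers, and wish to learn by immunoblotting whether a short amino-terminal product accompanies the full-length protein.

Probe with mEM48, which recognizes the soluble exon 1-sized species and its aggregates. Although 1C2 targets polyglutamine, it can fail on this scarce fragment. Transfer to nitrocellulose, because PVDF may retain longer huntingtin while losing the short form.

At this repeat length, anticipate about 50 kDa in Tris-glycine gradient gels, however long the parent protein, and possibly 100 kDa in Tris-acetate. An adjacent exon 1 control with an equivalent repeat fixes the position.

These recommendations derive from mice, where laboratories have had mixed outcomes. Check them in pig by comparing antibodies and membranes on carrier and noncarrier tissue.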